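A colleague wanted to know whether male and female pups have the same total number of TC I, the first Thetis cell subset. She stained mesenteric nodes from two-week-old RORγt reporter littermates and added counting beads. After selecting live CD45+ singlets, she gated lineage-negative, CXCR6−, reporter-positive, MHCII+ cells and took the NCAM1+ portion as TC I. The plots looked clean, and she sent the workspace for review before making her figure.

The reporter gate needs to come out before these numbers can be called totals. TC I have the weakest RORγt expression of any Thetis subset, and in these nodes you should expect roughly 40–50% to fall below the threshold. Your plots look clean because those cells were discarded before NCAM1 was displayed. Repeating the work with RORγt-Cre fate mapping would still miss most of them.

Fortunately, the existing files will do. From the lineage-negative, CXCR6− population, select MHCII-high cells, using your original TC I as a guide to that boundary. Then count everything that is NCAM1+, which separates TC I from conventional dendritic cells. Multiply by beads added over beads acquired, and divide by the fraction stained.

Only then look at the reporter. A little over half should be positive, while a value near 100% suggests that the old gate is still active. Compare the sexes on the new totals and show both reporter fractions. Your first counts remain useful for comparison with published work if you label them RORγt+ TC I.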